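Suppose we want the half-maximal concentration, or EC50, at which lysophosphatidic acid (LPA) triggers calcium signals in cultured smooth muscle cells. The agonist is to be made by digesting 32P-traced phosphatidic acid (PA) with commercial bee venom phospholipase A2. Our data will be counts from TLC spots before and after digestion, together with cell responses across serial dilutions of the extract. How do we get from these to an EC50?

An EC50 inherits any error in the stock concentration, so begin with a mole balance. Let D be the PA consumed, L the LPA recovered, M any monoglyceride formed, and W other losses. Then

D = L + M + W.

M cannot simply be set to zero, because digests of fluorescent ether-linked PA can contain a product migrating as monoglyceride. Its size for our substrate is unknown, and it produces no radioactive spot, since it lacks phosphate.

Taking D for L multiplies every stated dose by D/L. If LPA alone drives the response,

apparent EC50 = true EC50 × D/L.

LPA retains the single phosphate of PA, so we avoid this error by using

L = total LPA counts / decay-corrected counts per mole of starting PA.

That corrects the dose axis, but the cells would still receive any monoglyceride. We therefore compare unlabelled incubations with and without enzyme on a primuline-stained plate, developed in hexane/diethyl ether/acetic acid near 60:40:1. A monoglyceride standard at the smallest consequential amount must be visible beyond the origin. A matching spot in both lanes calls for checking substrate and handling, while one unique to the digest calls for purifying and remeasuring the LPA. With neither, we fit the curve using doses calculated from L.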